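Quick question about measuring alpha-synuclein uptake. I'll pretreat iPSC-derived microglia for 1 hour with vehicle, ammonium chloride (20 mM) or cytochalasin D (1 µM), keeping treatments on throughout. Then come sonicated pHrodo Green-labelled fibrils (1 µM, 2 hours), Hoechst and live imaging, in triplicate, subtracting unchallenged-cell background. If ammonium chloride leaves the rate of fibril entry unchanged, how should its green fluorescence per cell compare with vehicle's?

pHrodo Green is dim at neutral pH and brightens as the fibrils reach acidic endosomes and lysosomes. So the signal per cell depends on both how much fibril has entered and how acidic its surroundings are. Ammonium chloride supplies ammonia, which crosses membranes and takes up protons in those same compartments.

Would that shift be big enough to matter? At 20 mM, it typically raises lysosomal pH from roughly 4.5 or 5 to 6 or above within minutes, which covers much of the dye's responsive range. You're also keeping it on throughout, so the compartments can't reacidify before imaging. Slower degradation might leave a little more fibril inside, but over two hours that is unlikely to offset the dimming, and subtracting background won't correct it.

So I'd expect green fluorescence per cell to be well below vehicle, even with identical entry. It could approach the cytochalasin D value, although I wouldn't predict an exact percentage. Cytochalasin D reduces actin-dependent internalisation, so the two treatments could look alike for quite different reasons.

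To measure entry, I'd use fibrils with a pH-insensitive label such as Alexa Fluor 488 and quench the extracellular signal with trypan blue. As a quick check with your current reagents, add ammonium chloride to vehicle cells after they have loaded. A drop within minutes would show how much signal you lose through pH alone.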